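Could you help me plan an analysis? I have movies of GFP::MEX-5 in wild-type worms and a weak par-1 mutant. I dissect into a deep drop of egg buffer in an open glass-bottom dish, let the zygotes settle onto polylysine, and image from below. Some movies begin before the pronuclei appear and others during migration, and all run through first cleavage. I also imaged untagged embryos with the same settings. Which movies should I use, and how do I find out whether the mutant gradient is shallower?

Measure every embryo at the same landmark, and use all the movies that show it, however early they begin. Nuclear envelope breakdown is a good choice. Weak gradients can fade during mitosis, so mixing measurement stages could create or conceal a difference.

Starting stage would matter if you had sandwiched the embryos between agarose and a coverslip. Weak par-1 zygotes compressed while establishing polarity can give variable results, at least going by experience with one allele. With such mounts, one keeps only embryos that had reached maternal pronuclear migration when the pressure began. Yours lie in a deep drop in an open dish, with nothing pressing on them. Dropping the early movies would only cost you data.

Go ahead with the standard analysis.

1. Find the breakdown frame in each movie. Exclude damaged embryos or those whose midplane is out of focus, using the same criteria for both strains and without regard to their gradients.
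2. Orient each embryo with its posterior, the end where the paternal pronucleus lay, to the right.
3. Draw a wide stripe down the long axis in the midplane and average across its width. Express position as a fraction of embryo length.
4. Choose anterior and posterior windows once, and take their mean intensities, A and P, in every embryo.
5. Obtain B from your untagged embryos and calculate (A − B)/(P − B). Leaving background in would pull the ratios toward one.
6. Plot one point per embryo, and report the difference between genotype means with a confidence interval.
7. Repeat at pronuclear meeting as a separate comparison. This helps distinguish a gradient that was already weak from one that faded later.

If you need to show what no gradient looks like on your microscope, add par-1 RNAi embryos, which should give a ratio close to one.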